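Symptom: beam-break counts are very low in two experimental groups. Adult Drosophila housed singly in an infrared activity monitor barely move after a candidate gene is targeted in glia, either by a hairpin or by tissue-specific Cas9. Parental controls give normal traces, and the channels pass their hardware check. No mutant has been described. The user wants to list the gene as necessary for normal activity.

Nearly any kind of ill health lowers beam counts, so two unrelated reagent artifacts can give matching traces. Agreement therefore leaves the requirement unconfirmed. Make two independent, sequenced germline nulls and record trans-heterozygotes beside controls at the same age and temperature. If they are also inactive, list the gene, preferably after rescue. If they are active, record each glial reagent in both null and wild-type backgrounds. Inactivity that persists in nulls identifies that reagent's effect as an artifact. If only the wild-type background slows down, genetic compensation is a plausible explanation.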